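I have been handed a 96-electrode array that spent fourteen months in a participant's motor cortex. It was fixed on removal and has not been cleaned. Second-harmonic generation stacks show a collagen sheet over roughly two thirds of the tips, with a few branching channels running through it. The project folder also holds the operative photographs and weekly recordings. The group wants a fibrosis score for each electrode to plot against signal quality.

Most people would mask the vessels, threshold the collagen, and call every covered tip fibrotic. But normal pia contains fibrillar collagen too, and it can peel off at removal and settle over the tips. Masking leaves that membrane in the score, so most of my apparent fibrosis could be false.

I need those vessels. I will trace them in the view facing the tips, mirror the tracing, and overlay it on the pre-insertion photograph, positioning the grid from the photograph of the seated array. Matching paths indicate original pia. Shifted and rotated overlays should fit worse.

Next I will open the recordings for the matched electrodes. Large spikes support tips that entered cortex and acquired their covering at removal. Late sessions matter because meningeal growth can lift an array. Poor recordings leave penetration undecided.

I will label coverage as pial, probably fibrotic, or unresolved, exclude pia from fibrosis, and plot with and without unresolved electrodes. Vessel matching has little validation and cannot exclude coexisting scar, so I will also inspect side views for cellular tissue without clear vessels extending from the base.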